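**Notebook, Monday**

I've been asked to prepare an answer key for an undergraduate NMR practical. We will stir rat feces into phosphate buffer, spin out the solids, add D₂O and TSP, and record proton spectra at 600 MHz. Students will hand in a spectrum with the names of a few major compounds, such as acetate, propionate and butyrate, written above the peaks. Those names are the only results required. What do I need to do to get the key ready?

My first thought is whether the supernatant needs more cleanup. Unfiltered rat fecal water has a broad background, mostly between 1 and 5 ppm, whose size changes from sample to sample. Leftover macromolecules are the suspected source. An integral includes whatever lies beneath the peak, so if I were comparing amounts of minor metabolites, I would put everything through washed 3 kDa filters.

But this exercise asks only for the names of abundant compounds. Those come from chemical shifts and splitting patterns, and a smooth rise underneath a strong triplet leaves it a triplet in the same place. Nobody will turn an area into a concentration. Ordinary processing will do.

My steps are these:

1. I'll prepare the supernatant as planned, with buffer near pH 7.4, so that the shifts can be compared with reference spectra recorded under similar conditions.
2. I'll lock, shim and collect a standard water-suppressed spectrum, making sure the lines are narrow enough for students to read the multiplets.
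3. I'll Fourier transform, phase, apply the usual linear baseline correction and set TSP to 0 ppm.
4. I'll look for the acetate singlet near 1.92 ppm, then the propionate triplet near 1.06 ppm with its quartet near 2.18 ppm. For butyrate, I want triplets near 0.90 and 2.16 ppm and the multiplet near 1.56 ppm.
5. I'll check each assignment against a reference library, using all the compound's visible signals. The region around 2.2 ppm is crowded, so the methyl triplets will be the easier way to tell propionate from butyrate.
6. I'll label the spectrum with names, shifts and multiplicities, and mark residual water so that nobody tries to assign it to a metabolite.

Filtering or subtracting the background would add work without changing those labels. I'll book the spectrometer and use the plain supernatant.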